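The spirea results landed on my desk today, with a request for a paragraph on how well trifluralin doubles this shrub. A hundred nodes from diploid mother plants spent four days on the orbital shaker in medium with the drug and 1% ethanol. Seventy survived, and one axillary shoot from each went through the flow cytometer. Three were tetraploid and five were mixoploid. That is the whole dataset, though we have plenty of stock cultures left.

How many would have doubled anyway? Agitation in liquid with solvent can produce polyploid axillary shoots unaided. I don't know how often in spirea, so even diploid mothers don't make these three trifluralin's doing.

I'll rerun it with a hundred nodes per group, with and without drug, keeping ethanol, shaking, timing and transfers identical. Both groups get survival counts and cytometry on one shoot per survivor. The drug's share is treated minus control tetraploid yield, with a confidence interval and Fisher's exact test. Today's paragraph will say that we recovered polyploids of undetermined cause.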